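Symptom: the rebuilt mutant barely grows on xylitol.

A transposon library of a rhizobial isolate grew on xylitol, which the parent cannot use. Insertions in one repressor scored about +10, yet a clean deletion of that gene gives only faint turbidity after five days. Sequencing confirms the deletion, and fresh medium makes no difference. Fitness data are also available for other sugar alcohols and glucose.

Likely cause: Slow growth produces huge enrichment when competitors cannot divide. A second repressor may still limit the pathway.

Action: Revisit every regulator with xylitol fitness above 1 and t above 4. Select one that scores strongly on related sugar alcohols, is neutral on glucose, and neighbors genes for complementary catabolic steps. Delete it from the parent and your existing mutant simultaneously, since it may accomplish nothing alone.

Check: This remedy has limited support, so compare both singles, the double, and the parent in replicated curves. Adopt the double only if it does better.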